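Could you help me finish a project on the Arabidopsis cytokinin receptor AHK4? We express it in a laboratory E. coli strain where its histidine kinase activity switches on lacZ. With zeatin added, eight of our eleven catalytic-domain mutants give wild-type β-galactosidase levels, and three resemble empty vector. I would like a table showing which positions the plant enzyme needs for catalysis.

Your table needs biochemical rates, especially for the eight that look healthy. Even a feeble receptor may supply enough phosphate to saturate lacZ expression, and neither repeating the cultures nor confirming expression would reveal that.

AHK4 carries its own receiver domain, so first change the accepting aspartate to alanine in the reference and every variant. This stops phosphate from moving onward. Purify these proteins along with a negative control whose accepting histidine is also alanine.

Find the reference protein's linear labeling period with [γ-32P]ATP, then sample equal amounts of each protein within it, in at least three runs. After SDS-PAGE, divide background-subtracted autoradiograph signal by Coomassie signal. Relative activity is the mutant's slope over time divided by the reference slope.

Set a threshold beyond the variation between reference preparations, perhaps one half. List a position as unimportant under these conditions only when both assays are normal. Clearly slow labeling with normal lacZ means important but masked in cells. Check weak proteins for aggregation by size exclusion, and confirm that the three nonresponders are expressed.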